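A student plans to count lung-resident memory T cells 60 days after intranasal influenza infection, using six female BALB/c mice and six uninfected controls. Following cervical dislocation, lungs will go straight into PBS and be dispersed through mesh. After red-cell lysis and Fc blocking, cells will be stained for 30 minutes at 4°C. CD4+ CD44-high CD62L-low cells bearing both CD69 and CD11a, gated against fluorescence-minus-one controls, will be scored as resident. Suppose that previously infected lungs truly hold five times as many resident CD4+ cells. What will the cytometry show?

Let's begin with what the cytometer registers, which is surface phenotype, with no information about where a cell sat. These lungs are unperfused, so our suspension includes blood cells and cells lodged in capillaries. They could make up much of the total CD4 population, especially in controls.

How many would pass our gate, though? Naive cells are removed by requiring CD44-high and CD62L-low. Circulating effector memory cells pass that step and carry CD11a, but few express CD69, and by day 60 the acute response is long over. If roughly a tenth of vascular CD4 cells are effector memory and a few percent of those bear CD69, only a few per thousand get through. With no resident cells at all, we would see a small, similar background in both groups.

We can size its effect by calling the true counts 1 and 5. A background of a quarter of the control count gives a ratio of 4.2, and one equal to the control count still gives 3. To push the ratio below 2, it must exceed three times the control count. Some compression is plausible because uninfected lungs have few residents, but losing the difference is unlikely with CD69 in the gate.

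We should also ask what stays on the mesh. Mechanical dispersal leaves some tissue cells behind, lowering absolute yield. Both groups are treated alike, however, and recovery would have to be several times worse from previously infected lungs to cancel the effect, which is unlikely this long after infection.

We therefore expect clearly more CD69+ CD11a+ memory CD4 cells in the previously infected lungs, by severalfold and probably somewhat under fivefold. We should report recovered cells per lung, since percentages of total CD4 cells have blood cells in the denominator. Intravenous antibody labelling would establish location directly, but this comparison should work as planned.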